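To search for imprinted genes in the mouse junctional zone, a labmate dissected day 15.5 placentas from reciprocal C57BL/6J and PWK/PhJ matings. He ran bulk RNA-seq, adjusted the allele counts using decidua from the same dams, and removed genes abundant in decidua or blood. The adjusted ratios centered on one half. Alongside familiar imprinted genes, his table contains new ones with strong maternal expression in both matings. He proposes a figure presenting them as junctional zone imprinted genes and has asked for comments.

Measure the new genes' alleles in material known to be fetal before making this figure. He can use cultured trophoblast or allele-resolved cells with verified hybrid genotypes. Alternatively, he can transfer embryos into dams whose alleles are distinguishable from the embryo's.

His present checks cannot substitute for that. The maternal cells left on a dissected junctional zone are those that lay against invading trophoblast. They express specialized genes but make up only a sliver of the decidual reference. Such genes look ordinary in decidua, receive too little correction, and stay maternal in both matings while the rest of the genome centers nicely. A biallelic gene drawing a fraction f of its transcripts from the dam has a maternal share of (1 + f)/2. With 5% contamination and twelvefold higher abundance in adhering cells than in the whole sample, f is 0.6 and the gene reads 80% maternal.

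To choose genes for the direct test, he should work through these steps.

1. Score each autosomal gene as its PWK share with a PWK dam minus its PWK share with a PWK sire.
2. Divide decidual expression by junctional zone expression to get r. Fit bias = c × r on expected biallelic genes, then subtract c × r throughout.
3. Keep significant, replicated scores of at least 0.4 in magnitude, discarding genes with r above 3 and blood-enriched newcomers. Recheck new maternal genes with his highest c and a cutoff of 0.7.
4. Compare them with validated imprinted genes. A heavy maternal excess with little nearby parent-specific methylation suggests carryover, though some imprints do not need methylation.
5. Localize the transcripts by in situ hybridization on intact implantation sites. If bordering maternal cells express a gene, its bulk ratio cannot be interpreted, even when trophoblast expresses it too.

Maternal staining would not disprove imprinting. Pending the fetal measurement, he should remove these genes from the figure and write, "These transcripts are maternally biased in dissected tissue. We cannot yet distinguish adjacent maternal cells from imprinting in trophoblast."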